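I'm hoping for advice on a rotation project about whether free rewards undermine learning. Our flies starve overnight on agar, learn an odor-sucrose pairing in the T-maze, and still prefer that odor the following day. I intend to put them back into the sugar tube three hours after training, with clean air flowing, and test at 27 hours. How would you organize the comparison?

The detail that catches my eye is the return to the maze's sugar tube. Sucrose eaten there tends to leave memory untouched, so you could wrongly decide that free rewards do nothing.

Move that step into vials like your starvation housing, containing 1% agar and lined with dried-sucrose paper. Keep odorants away, since an unfamiliar smell accompanying the sugar protects the original memory. Nobody knows why vials work. They also work for flies trained in vials, so just picking somewhere different from training is no substitute.

At three hours, tip the flies in for five minutes while controls enter plain-paper vials. Return both to sugar-free agar until testing. Score rewarded-odor choices minus other choices, divided by the total, and average two reciprocal sets per replicate. Collect at least ten replicates per condition. Add five minutes of ordinary food as a satiety control, which should leave scores unchanged.

This rests on one laboratory's work, so keep your maze group as a check. Describe any drop as reduced expression, because the memory trace may persist.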